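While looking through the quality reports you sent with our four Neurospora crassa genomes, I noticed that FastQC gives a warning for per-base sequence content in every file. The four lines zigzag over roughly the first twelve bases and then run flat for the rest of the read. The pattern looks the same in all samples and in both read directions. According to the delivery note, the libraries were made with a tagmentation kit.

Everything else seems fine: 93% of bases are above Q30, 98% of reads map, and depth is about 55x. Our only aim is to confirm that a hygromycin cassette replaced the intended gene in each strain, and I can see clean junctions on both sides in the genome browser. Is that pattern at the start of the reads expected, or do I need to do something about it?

Yes, that pattern is expected, and you don't need to do anything about it. The Tn5 transposase used in tagmentation has a mild sequence preference where it inserts, so the first dozen or so bases of both reads have an uneven composition. FastQC flags this because it assumes random starting positions. Those bases are real genomic sequence, so there is no need to trim them.

Your quality, mapping rate and depth are ample, and clean junctions on both sides are the evidence you want. While you have the browser open, check that coverage falls to zero across each deleted gene, which confirms that there are no detectable wild-type nuclei persisting in a heterokaryon. If it does, you can go ahead with the strains.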